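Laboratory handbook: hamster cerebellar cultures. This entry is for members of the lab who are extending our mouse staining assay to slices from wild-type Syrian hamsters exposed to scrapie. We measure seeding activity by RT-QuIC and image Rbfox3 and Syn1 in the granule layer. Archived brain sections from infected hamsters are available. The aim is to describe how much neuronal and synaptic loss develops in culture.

1. Use the archived sections to estimate when hamsters with the same strain lose cerebellar neurons, and plan cultures to outlast that date. Slices need not degenerate faster than animals. Wild-type mouse slices with RML reach maximum load around week 11, yet show loss only around weeks 20–24.

2. Pilot the schedule, harvesting every 28 days. The mouse dates rest on limited evidence and do not transfer, and some species accumulate prions slowly in slices despite rapid disease.

3. Budget medium and a backup batch for the full duration, because poor cultures can die midway. Good mouse slices last 24 weeks, but check hamster survival yourself.

4. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. Take h + ln(19)/k as the plateau, cross-checking with protease-resistant prion protein. Keep culturing afterwards, because damage can lag by months.

5. Concentrate replicates late, averaging three fields per slice and comparing with age-matched mocks. Normal staining at the plateau does not show that neurons will be spared.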